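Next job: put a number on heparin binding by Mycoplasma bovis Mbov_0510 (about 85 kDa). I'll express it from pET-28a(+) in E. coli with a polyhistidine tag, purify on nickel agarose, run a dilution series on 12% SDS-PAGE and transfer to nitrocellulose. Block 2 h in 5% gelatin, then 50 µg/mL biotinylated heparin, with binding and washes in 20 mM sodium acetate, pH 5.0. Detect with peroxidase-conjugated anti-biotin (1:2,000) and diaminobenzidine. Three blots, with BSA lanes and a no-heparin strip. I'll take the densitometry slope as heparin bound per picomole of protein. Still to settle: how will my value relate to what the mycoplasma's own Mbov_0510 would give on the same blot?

Let's draw the two proteins on the membrane. Both have been denatured, but ours carries an extra run of histidines. At neutral pH we could mostly ignore it. Histidine's pKa is about 6, however, so at pH 5.0 the tag is largely protonated. We have attached an exposed cationic patch, and 20 mM acetate barely screens its attraction to heparin.

Is that enough beside 85 kDa of protein? Heparin favours clustered charges, so one such patch per molecule could rival a real site. It also scales with loading, so it goes directly into our slope. Neither untagged BSA nor the no-heparin strip would expose it.

We also need full-length protein. Mycoplasma reads UGA as tryptophan, so any such codons must be changed to UGG for E. coli.

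We should expect our value to overestimate what native Mbov_0510 would give, possibly supplying much of the signal, although the factor needs measuring. Let's remove the tag, using the vector's thrombin site and avoiding a C-terminal tag, then blot equal moles of cleaved and uncleaved protein beside an unrelated His-tagged control. The cleaved protein's slope is our best stand-in, and it remains in relative staining units unless we calibrate against known heparin amounts.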